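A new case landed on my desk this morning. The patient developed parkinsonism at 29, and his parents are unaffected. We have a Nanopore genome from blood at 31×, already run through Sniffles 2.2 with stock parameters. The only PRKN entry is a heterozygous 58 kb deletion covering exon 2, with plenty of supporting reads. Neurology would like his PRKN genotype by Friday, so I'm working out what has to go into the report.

I believe the call, but it says nothing about his other allele. My draft will read "undetermined". Sniffles tests deletions longer than 50 kb against a central-to-flanking depth ceiling of around 0.66. With heterozygotes expected at 0.5, this one could have passed while a bigger one failed on patchy coverage.

So my main job is a depth plot of PRKN plus a few megabases each way. I'll try bin widths on normal sequence until a shift of half would stand out. Copy number is 2 × local depth / diploid baseline. Half the baseline would suggest a deletion, one and a half times a duplication, and double a triplication.

Then I'll compare the stock output with a run using `--long-del-coverage 1.5 --long-dup-coverage 1.1`. That can retrieve a filtered deletion, though anything new needs junction reads and a matching change in depth.

If I see a raised plateau, I won't spend the week realigning with NGMLR, because large gains can stay uncalled even then. I'll size it from depth or optical mapping. An overlapping call could be many times too long, so its ends must agree with the plateau.

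Two variants would need phasing. Losing exon 3 from the opposite allele could look like one exon 2–3 deletion on MLPA, so that won't help. I'll try linking reads, then request optical mapping at over 100× with molecule N50 above 230 kb. Reported breakpoints will come from sequence, as optical coordinates can stray by kilobases.

I'll write "single heterozygous deletion" only if every other exon has normal dosage and the relaxed and small-variant calls hold no credible second hit. I should also note that depth cannot exclude a balanced rearrangement.

Support for these settings is slim, with no known size cutoff or error rates. I'll run a known positive alongside him.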